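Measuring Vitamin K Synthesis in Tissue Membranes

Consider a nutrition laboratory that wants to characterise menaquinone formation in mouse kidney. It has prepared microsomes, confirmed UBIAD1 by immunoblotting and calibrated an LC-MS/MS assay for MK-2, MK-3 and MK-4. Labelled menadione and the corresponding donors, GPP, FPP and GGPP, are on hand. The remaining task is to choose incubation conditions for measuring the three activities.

Each donor needs its own magnesium setting. For human UBIAD1 in insect-cell microsomes, supplementation up to 30 mM increases MK-2 and MK-3 formation, while MK-4 formation is greatest without any. Adopting the enzyme family's conventional magnesium buffer can thus conceal MK-4 synthesis.

Assay every donor with 0, 0.1, 1, 10 and 30 mM added MgCl₂. Report activities at one common concentration and at each optimum. Because the evidence differs between laboratories and may not transfer to mouse tissue, establish both the magnesium response and the pH optimum in the kidney membranes themselves.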